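Labels take up room and bring their own chemistry, so they can change the very behaviour we want to follow.

A hinged binding protein can be made into a sensor by adding two fluorescent proteins. Inserting them into its moving loops can yield fewer working sensors than attaching them at its ends, probably because their bulk disturbs folding or closing.

Similarly, a large purification tag on the cytoplasmic tail of the A2A receptor makes agonists much less potent, probably by crowding out the G protein. Antagonist binding stays normal and gives no warning. Both attachments sit where the molecule does its work.

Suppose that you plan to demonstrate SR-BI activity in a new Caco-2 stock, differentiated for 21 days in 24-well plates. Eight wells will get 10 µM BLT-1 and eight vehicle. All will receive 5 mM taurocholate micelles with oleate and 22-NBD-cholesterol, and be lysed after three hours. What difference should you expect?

On a molecule as small as cholesterol, no attachment is far from a working surface, so its contacts may change. NBD is the attachment here, but it probably permits passive entry, whereas the protein tags are thought to obstruct. You may see bright lysates with no difference, and reject a good stock.

NBD-cholesterol can hide active SR-BI, and extra wells will not reveal it. Experience varies among labs, so check as follows.

1. Run 21-methylpyrenyl-cholesterol beside NBD, each at 5 µM, with and without BLT-1.
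2. Wash with 2 mM taurocholate and lyse in 0.5% SDS.
3. Read pyrene at 330/400 nm and NBD at 470/530 nm against lysate standards.
4. Look for a pyrene decrease of over 60%, with NBD near vehicle. If both decrease, test whether that persists without SR-BI.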